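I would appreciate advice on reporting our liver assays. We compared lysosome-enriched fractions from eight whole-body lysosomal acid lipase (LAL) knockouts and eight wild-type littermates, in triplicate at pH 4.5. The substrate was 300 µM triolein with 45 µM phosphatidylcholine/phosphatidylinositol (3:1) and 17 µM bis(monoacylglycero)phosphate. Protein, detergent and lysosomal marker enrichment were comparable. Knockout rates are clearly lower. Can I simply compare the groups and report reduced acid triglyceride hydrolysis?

Each rate you measured is the sum of LAL and other acid lipases acting on the same droplets, and the droplet surface affects how much LAL contributes. When phosphatidylcholine is the only emulsifier, LAL works poorly and knockout fractions can appear as active as normal ones. Your substrate includes phosphatidylinositol and bis(monoacylglycero)phosphate, which supply the negative charge LAL needs. That concern does not apply, and your planned comparison is right.

Subtract the blank, express the rates as nanomoles of fatty acid per hour per milligram of protein, and average the triplicates to give one value per mouse. Plot all sixteen values. Compare the genotypes with Welch's t test, and give the mean difference with its 95% confidence interval. You can also state the knockout mean as a percentage of wild type.

Describe the finding as reduced acid triglyceride hydrolase activity, and list the emulsion composition in your methods. Some remaining activity is expected from the other lipases. There is no reason to reformulate the substrate or repeat the experiment.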